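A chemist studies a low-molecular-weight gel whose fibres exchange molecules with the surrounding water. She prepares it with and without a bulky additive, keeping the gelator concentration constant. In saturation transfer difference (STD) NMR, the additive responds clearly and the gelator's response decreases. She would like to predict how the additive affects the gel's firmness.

Question 1. Do these observations show that the additive displaces gelator and softens the gel?

Answer. They do not. Unlike a protein, a fibre has no set number of sites, so it can gain additive without losing gelator. Neither bulk nor visible exchange excludes this. Gelator STD decreases when release slows or the free pool grows, so firmer, unchanged and softer gels can all show it.

Question 2. Which two measurements does she need most?

Answer. She needs dissolved concentrations from fully relaxed proton spectra of settled gels, using a coaxial standard. One minus the dissolved share gives the solid fraction. She also needs carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra to detect rigid additive. These require wet samples, since drying would solidify dissolved additive too.

Question 3. What would point towards a firmer gel?

Answer. Broadened additive CP/MAS peaks, alongside its STD and an increase in solid gelator, would suggest reinforcing co-assembly. Incorporation alone is insufficient. Support for this interpretation comes from just one gelator, so she should test her prediction on a rheometer.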